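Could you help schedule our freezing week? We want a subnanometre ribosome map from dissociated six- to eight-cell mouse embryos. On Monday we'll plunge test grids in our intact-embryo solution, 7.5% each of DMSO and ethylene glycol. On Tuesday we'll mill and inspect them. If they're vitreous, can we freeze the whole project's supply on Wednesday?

That timetable commits everything to the first condition that passes, using a recipe built for bulkier material. Passing tells you that you are above a minimum, but never how far above, and additives have side effects. Tuesday's ice should look excellent. Wednesday's entire stock would then contain surplus cryoprotectant, reducing contrast and probably making your target more expensive to reach.

Use Monday for a concentration series. Single blastomeres at this stage need only 2.33% of each agent, whereas 1.75% leaves them incompletely vitrified. Freeze at both values and at 3.5%, starting with 3 minutes at 1.75% and following with 3 minutes at the final strength. Keep cells apart, and use batches small enough to plunge within ten minutes of starting dissociation. Inspect several lamellae per condition, even if that takes another day, and freeze your supply at the lowest concentration that is consistently vitreous.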